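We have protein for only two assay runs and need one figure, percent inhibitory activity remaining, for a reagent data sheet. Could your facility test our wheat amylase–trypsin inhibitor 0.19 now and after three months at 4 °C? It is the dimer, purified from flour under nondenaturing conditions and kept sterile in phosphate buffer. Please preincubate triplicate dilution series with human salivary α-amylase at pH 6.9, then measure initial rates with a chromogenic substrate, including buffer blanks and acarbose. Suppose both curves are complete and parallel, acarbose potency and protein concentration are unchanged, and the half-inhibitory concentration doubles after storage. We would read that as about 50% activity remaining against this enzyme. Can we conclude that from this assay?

The figure you want is relative potency, so let's see whether anything other than a loss of potency could double that concentration. The runs are three months apart, which makes assay drift the first candidate. A change in substrate, buffer or enzyme behaviour would be expected to show in the acarbose curve or the uninhibited rates, and you are supposing that acarbose holds steady.

Acarbose could miss one thing, though. If 0.19 binds tightly enough to titrate the amylase, its midpoint will depend on how much enzyme is present. But a twofold shift would then need at least twice as much active enzyme, which would be obvious from the uninhibited rates you already need to calculate inhibition. At the same enzyme level, tight binding does no harm, because a half-active preparation still takes twice as much protein to do the job.

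Could material simply have gone missing? Adsorption to the tube or evaporation would alter the protein concentration, which is unchanged, and sterility deals with microbial growth. The dimer might dissociate or partly unfold in storage, but if that weakens inhibition, it is part of the loss you want to measure. Any reversible dissociation on dilution applies to both runs, as does the preincubation.

That leaves the meaning of the shift. Half the molecules could be dead, or all of them could bind more weakly, and these curves need not distinguish the two. Your data sheet doesn't need them to. Complete, parallel curves mean that the stored sample behaves like a twofold dilution of the original across the response range, so a single figure describes it fairly.

So yes, run it as planned. That result would support about 50% inhibitory activity remaining against human salivary α-amylase after three months at 4 °C, under these assay conditions.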